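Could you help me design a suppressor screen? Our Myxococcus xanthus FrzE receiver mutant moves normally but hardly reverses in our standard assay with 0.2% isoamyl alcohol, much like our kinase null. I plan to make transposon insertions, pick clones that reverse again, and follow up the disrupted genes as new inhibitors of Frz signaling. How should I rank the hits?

Your only dose, 0.2%, is on the usual wild-type plateau, where receiver mutants nearly stop reversing, probably because they signal too much. The receiver is a brake. Your screen could therefore recover broken amplifiers, which you would then label as inhibitors.

Settle the direction before making the library. Run mutant, wild type and null from zero to 0.2%, with several doses near 0.075%, since the crossover varies with conditions. Look for a mutant that outpaces wild type early and then drops below it. Count only turns with a fluorescent FrzS pole switch, filming every 15 seconds for ten minutes or more.

Next, delete the amplifier gene frzZ in your mutant and retest at 0.2%. Recovery to about the moderate rate of a frzZ single mutant supports excess signal, because weakening an already deficient pathway should not help. Also check that hyperactive FrzCD suppresses the mutant's reversals without alcohol, to exclude toxicity.

If these tests agree, treat your hits as candidate positive regulators, and rank them by reproducible rescue across high doses, using the double mutant as your benchmark. Rescue alone will not reveal their mechanism.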